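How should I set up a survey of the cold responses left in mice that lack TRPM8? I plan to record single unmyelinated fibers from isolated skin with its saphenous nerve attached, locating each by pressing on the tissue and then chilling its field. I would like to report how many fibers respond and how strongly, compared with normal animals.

A fiber enters such a dataset only when you happen to press on its field, and it counts as cold-sensitive only when it fires on cooling from your bath temperature. In these knockouts, that procedure can miss a class of mechanosensitive fibers giving about three times the ordinary spike count. They switch on near 32°C, some 8°C warmer than the rest, and adapt rapidly. They could be already adapted in a 30–32°C bath, or sparse enough to slip through a sample.

The essential addition is to search the same filaments twice, by pressure and by cold, at 33–35°C.

Turn up the bath flow and divide the nerve until each filament carries C-fiber activity and between one and five mechanical fields. Adjust the gain using those fields and collect your pressure sample. Next, guide a 1 cm³ cube of ice slowly over the corium without making contact, and mark wherever brisk firing starts at once.

Enclose each spot in a ring and establish that you have one unit. Take it from baseline to about 7°C over 60 seconds, scoring four or more spikes as a response, and test its mechanical sensitivity. Record total spikes, peak rate and threshold. Divide the spikes in seconds 16–60 by the total, expecting about a quarter for the adapting class and more than half for ordinary fibers.

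Give each strong, adapting unit one ramp from 34°C and one from 30°C, alternating which comes first. If the strong response is lost from 30°C, replace any prevalence data gathered at that baseline.

Report the possibly low responder percentage from the pressure sample alone. Present ice-positive filaments per filament tested separately, and equalize baseline and search effort between groups.

If ice contributes nothing new over about 100 filaments, pressure alone likely suffices for mechanosensitive fibers at that baseline. If it uncovers more, start by trying both searches at 33–35°C in mutants and controls.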